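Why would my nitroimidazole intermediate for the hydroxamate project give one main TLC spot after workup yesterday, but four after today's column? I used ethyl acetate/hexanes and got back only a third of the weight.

Most likely it decomposed on the silica, which would explain both the new spots and the lost weight. In order, I would consider:

1. Silica damaged it, especially if it is a nitroimidazolylmethyl halide or sulfonate, or carries THP or trityl protection. Use reactive halides and sulfonates crude. For acid-sensitive compounds, use a short plug pretreated with 1% triethylamine.
2. The crude was already a mixture. Spots can overlap, and residual DMF or salts inflate the weight. Check any retained crude by NMR and by TLC in dichloromethane/methanol, then improve the reaction or washes.
3. It degraded during storage or evaporation. Keep it cold and dark, with the bath below 35 °C.

If the intermediate is O-(1-methyl-2-nitroimidazol-5-ylmethyl)hydroxylamine, suspect the compound itself. It is unstable and gentler handling may not save it, so make the hydroxamic acid first, with other nucleophilic nitrogens protected, and O-alkylate it with the chloromethyl nitroimidazole.

Otherwise, the quickest test is a 2D TLC of the crude or your best fraction. Spot one corner of a square plate, run it, leave it in the dark for an hour, then turn it 90 degrees and rerun. Spots off the diagonal mean decomposition on silica. If retained crude now shows four spots in yesterday's eluent, suspect storage instead.

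If you still have the column, flush it with ethyl acetate, then 10% methanol in dichloromethane, since polar nitroimidazoles often stay behind. Check the flush and fractions by LC-MS before discarding anything.

Next time, trial the purification on 20 mg. If silica still fails, try trituration, crystallisation or reverse phase, which also suits free hydroxamic acids better.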